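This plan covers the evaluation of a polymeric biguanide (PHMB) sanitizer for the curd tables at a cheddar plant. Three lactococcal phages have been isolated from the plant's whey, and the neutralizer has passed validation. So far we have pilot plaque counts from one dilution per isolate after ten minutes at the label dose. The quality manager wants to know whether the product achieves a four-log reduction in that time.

**Rationale.** The pilot counts will not be converted into kill. PHMB can gather intact phages into clumps that each form one plaque, so clumps of 100 could imitate two logs of inactivation. Neutralizer validation misses this because its phages never meet active sanitizer. Our primary analysis therefore tests agreement across times and dilutions.

**Data collection.** Each isolate, at 10⁷ plaque-forming units (PFU) per mL or more in 1% whey, will be exposed to water and to half, full and double label dose, in three independent trials. Samples taken before addition and at 2, 10, 20 and 30 minutes will immediately be diluted 50-fold in neutralizer, with identical mixing and holding. We will plate consecutive tenfold dilutions beyond the first expected blank, because dilution may disperse clumps.

**Analysis.**

1. We will calculate each dilution's titer separately as plaques × 50 ÷ (mL plated × dilution).
2. For adjacent, equally plated dilutions totaling N plaques, we will compare the weaker dilution's count with N/11, using a standard deviation of 0.29√N.
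3. We will flag any rise in titer over time that exceeds the water control's scatter.

**Reporting.** If both checks pass, we will report log₁₀(control titer ÷ treated titer) as a reduction in PFU, since stable clumps could go undetected. If either fails repeatedly, we will report "inactivation not quantifiable, aggregation suspected," without averaging or selecting plates. The highest well-supported titer at ten minutes or later will stand as minimum survival. If that exceeds one ten-thousandth of the control, the product fails. Isolates will be reported separately because their tolerance can differ by several logs.

**Confirmation and limits.** Any claim of kill will require electron microscopy of treated and untreated phage, to distinguish intact clusters from empty heads and broken tails. Evidence for clumping is limited and qualitative, so we will apply no correction factor or dispersal treatment.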